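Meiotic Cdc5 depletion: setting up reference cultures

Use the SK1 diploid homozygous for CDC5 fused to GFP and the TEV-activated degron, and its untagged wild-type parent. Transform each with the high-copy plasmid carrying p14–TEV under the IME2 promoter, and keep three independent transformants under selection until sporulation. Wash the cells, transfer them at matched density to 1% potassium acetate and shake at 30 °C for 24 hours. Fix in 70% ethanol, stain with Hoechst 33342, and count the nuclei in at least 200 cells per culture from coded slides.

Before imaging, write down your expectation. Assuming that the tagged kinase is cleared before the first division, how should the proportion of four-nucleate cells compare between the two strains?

Cdc5 is needed for timely pachytene exit, resolution of crossover intermediates and the first meiotic division, so cells lacking it should mostly retain one undivided nucleus. In SK1, IME2 expression begins roughly one to two hours after transfer, while Cdc5 rises and divisions begin at around five to seven hours. The protease thus has several hours' head start, consistent with the assumed clearance. By 24 hours, controls have had ample time to finish.

Abundant TEV might itself impair sporulation. To obscure the comparison, it would have to block most control cells. Its seven-residue recognition sequence is highly selective, yeast generally tolerates it well, and one induced protein probably takes only a few percent of synthesis at most. Both strains also carry the same plasmid, so a shared burden could not explain a defect confined to the tagged strain.

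Plasmid loss could allow escape. High-copy plasmids are lost at roughly a few percent per generation, and perhaps 5 to 20% of cells lack one even under selection. Acetate alone supports almost no further mitotic growth, so that fraction barely increases. Escapers could provide a small background, but more than half the cells would have to escape to blur the result seriously.

The expectation is far fewer four-nucleate cells in the degron strain. Rough figures are 60 to 90% for the parent and from near zero to 15% for the tagged strain, where most cells should remain mononucleate, some with stretched nuclei. Counting 200 cells per culture will readily resolve this difference.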